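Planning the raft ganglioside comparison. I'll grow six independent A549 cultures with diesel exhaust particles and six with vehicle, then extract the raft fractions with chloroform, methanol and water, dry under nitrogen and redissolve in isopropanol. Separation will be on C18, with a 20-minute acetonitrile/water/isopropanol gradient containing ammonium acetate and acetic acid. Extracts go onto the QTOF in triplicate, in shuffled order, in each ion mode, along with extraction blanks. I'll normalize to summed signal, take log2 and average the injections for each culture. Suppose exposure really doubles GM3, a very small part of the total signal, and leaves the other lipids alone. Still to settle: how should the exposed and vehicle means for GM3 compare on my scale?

If this gave you a wrong answer despite clean blanks and tight triplicates, I would look first at the extraction, since neither check sees what you discarded. Gangliosides partition into the aqueous methanol phase of a chloroform, methanol and water mixture, and dissolve less readily in neat isopropanol than most lipids. GM3, though, is among the least polar of them, and a useful share usually remains in the organic phase. Losing a fixed proportion in both groups leaves the ratio intact. To erase your effect, recovery would have to halve specifically in exposed samples, or leave GM3 near background. Neither is likely with matched solvent ratios and a lipid that ionizes well in negative mode. A labelled GM3 standard added before extraction would confirm this.

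The other candidate is normalization, because GM3 contributes to its own denominator. If it makes up 1% of the signal, doubling it gives a normalized ratio of 2/1.01, or 0.99 on the log2 scale. That compression is negligible, and with the other lipids unchanged, the summed signal is a sound reference.

You should therefore expect the exposed mean to sit about 1 log2 unit above the vehicle mean, corresponding to a twofold ratio of geometric means, with six cultures per group. Read GM3 from the negative-mode data, normalized within that mode. Incomplete recovery may lower both means and add scatter, but should leave that gap about the same.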